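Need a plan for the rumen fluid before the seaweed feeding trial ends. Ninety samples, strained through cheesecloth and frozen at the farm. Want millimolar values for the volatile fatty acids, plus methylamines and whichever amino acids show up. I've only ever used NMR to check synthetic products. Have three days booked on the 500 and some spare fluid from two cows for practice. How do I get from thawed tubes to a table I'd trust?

I'd ultrafilter the fluid, add a known amount of DSS and run fully relaxed, water-suppressed proton spectra. The main change from checking products is that integrals only give concentrations if every signal recovers between scans.

Thaw on ice, keeping tubes capped, and spin at about 13,000 g for 10 minutes at 4 °C. Pass through 3 kDa filters, thoroughly prewashed to remove glycerol, since protein binds the standard and macromolecules can leave a broad background that inflates integrals, especially weak ones. Mix 540 µL of filtrate with 60 µL of 1 M potassium phosphate in D2O, pH 7.4, containing 5 mM DSS. Make one batch of buffer for everything.

If you'd like to skip filtering, overlay spun and filtered aliquots of your practice fluid and a few samples per diet, magnifying 1 to 5 ppm. In faecal extracts, background there can vary between samples even with a sharp reference line, and rumen fluid may do the same. Skip it only if baselines are flat and the metabolite integrals and DSS area and width match, then prepare all ninety alike.

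Use noesypr1d at 298 K, with a calibrated 90° pulse, 10 ms mixing, 4 s acquisition, 32 scans and fixed gain. Allow about 30 s between pulses, presaturating for only the last few seconds. At roughly 25 minutes per tube including setup, you'll need about two days. Randomise the order, prepare each day's tubes fresh, and include a filter blank and a pooled sample every ten tubes.

Integrate acetate at 1.92 ppm, propionate at 1.06 and butyrate at 1.56, watching for valerate overlap. Divide each area per proton by that of DSS (nine protons), then multiply by 0.5 mM and the 1.11 dilution factor. Use Chenomx or similar fitting for minor acids and amino acids. Methylamine, dimethylamine and trimethylamine give singlets near 2.60, 2.72 and 2.89 ppm, which you should confirm by spiking.

Before the booking, rehearse on the spare fluid with known additions, aiming for 90 to 110% recovery, and check your DSS against a weighed standard. In the final table, expect pooled sample CVs below 10% for the main acids, flag anything above 20%, and report weak signals as below quantification rather than zero. If the minor fatty acids prove too overlapped, GC is better, so keep an aliquot frozen.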